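Dear student,

When a system has two ways to do something, taking one away may reveal very little. Biochemists meet this when they remove a methyl group from DNA by replacing thymine with uracil. A protein that recognises the methyl may bind almost as tightly as before, probably by rearranging its grip. Adding a methyl to a poorly bound, cytosine-containing version can restore binding and expose its value.

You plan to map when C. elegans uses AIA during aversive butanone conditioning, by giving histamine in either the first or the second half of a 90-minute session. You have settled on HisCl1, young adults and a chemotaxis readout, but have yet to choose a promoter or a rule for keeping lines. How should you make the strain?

Chemotaxis, like affinity, reports success without saying how it was achieved, so a substitute could hide your intervention. Restricted AIA drivers can leave learning intact, probably because other neurons compensate. You could then dismiss both time windows wrongly.

Like the biochemists, begin with an impaired system and give one piece back. Build gcy-28d::HisCl1::SL2::GFP, and keep lines that label AIA reliably along with other neurons. Find one whose learning fails with 10 mM histamine throughout conditioning. Then spare AIA by expressing sense and antisense HisCl1 RNA from the long ins-1 promoter. Half-session silencing may or may not suffice, so run both strains through each window, and implicate AIA wherever the broad line fails and sparing AIA restores learning.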